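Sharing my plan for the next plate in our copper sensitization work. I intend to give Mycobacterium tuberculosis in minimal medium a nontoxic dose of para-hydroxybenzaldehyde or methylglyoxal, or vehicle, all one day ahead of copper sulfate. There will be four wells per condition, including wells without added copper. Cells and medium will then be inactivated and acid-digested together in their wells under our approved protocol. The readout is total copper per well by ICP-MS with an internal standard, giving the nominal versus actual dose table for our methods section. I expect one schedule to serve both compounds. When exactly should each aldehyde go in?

The two aldehydes may well act on different timescales. Methylglyoxal reacts readily with thiols and amines and is metabolised, so much of a dose could be gone after a day, and para-hydroxybenzaldehyde need not follow the same course. That could matter when you measure sensitization. This plate, though, measures total copper in cells and medium together, so timing matters only if it changes how much copper enters the well, leaves it or is detected.

Either compound or its products might alter copper binding, oxidation state or uptake. Those changes only move copper around within the well, and digesting everything in place should recover it, including most of what precipitates or adsorbs to the plastic. Copper is not volatile under these conditions, and evaporation during the extra day changes concentration without changing the amount per well.

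The aldehyde stocks, vehicle, inactivation reagents and acid could also bring in trace copper. Your wells without added copper will reveal that for each pretreatment, and the contribution would not depend on when the aldehyde went in. Extra organic material could affect the ICP-MS response, but nontoxic doses should add little after digestion and dilution, and the internal standard covers modest suppression or drift. Four wells per condition is reasonable for checking dosing accuracy.

I am therefore confident that one schedule will serve for this table, which will report delivered copper rather than free or intracellular copper. Add para-hydroxybenzaldehyde, methylglyoxal or vehicle to their respective wells at the same time, 24 hours before the copper sulfate, and run the plate as planned.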